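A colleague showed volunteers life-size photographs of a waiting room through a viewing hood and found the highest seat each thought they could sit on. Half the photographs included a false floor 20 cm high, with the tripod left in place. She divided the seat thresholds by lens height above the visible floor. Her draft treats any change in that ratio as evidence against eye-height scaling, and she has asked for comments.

That inference needs another measurement. Viewers may place their eye level far from the vanishing point and shift it upward with the floor, so subtracting 20 cm can overstate the change they experience. Under identical viewing conditions, have each volunteer repeatedly set a line to apparent eye level in each scene. Multiply its mean screen height above the seat's floor contact by depicted distance over screen distance, and divide their threshold by the result. Subjective scaling is still a hypothesis, so report both ratios and compare their stability across floors.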